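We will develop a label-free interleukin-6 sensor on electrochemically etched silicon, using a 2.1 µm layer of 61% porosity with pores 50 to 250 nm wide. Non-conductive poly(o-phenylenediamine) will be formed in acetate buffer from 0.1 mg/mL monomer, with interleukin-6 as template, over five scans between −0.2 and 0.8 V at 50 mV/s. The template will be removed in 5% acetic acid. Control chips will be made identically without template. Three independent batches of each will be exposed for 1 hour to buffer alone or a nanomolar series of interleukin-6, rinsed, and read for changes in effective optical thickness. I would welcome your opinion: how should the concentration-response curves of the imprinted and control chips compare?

The important detail is that the polymer is non-conductive. Coating a porous layer raises the possibility of sealing its pores, but this film insulates the surface as it forms and so limits its own growth, typically to roughly 10 nm or less. Five scans in about 1 mM monomer should give a thin coat. Even 10 nm on each wall would leave a 30 nm opening in the narrowest pores, and interleukin-6 is only about 4 nm across. Plugging is therefore unlikely, and an hour is a reasonable time for protein to enter a layer 2.1 µm deep.

The imprinted chips should show an increase in effective optical thickness with concentration, as bound protein raises the layer's refractive index. The curve should be approximately linear at first and flatten if the series approaches saturation. Control chips should give a much shallower response from nonspecific adsorption, and buffer alone should stay near baseline. The matched controls and three independent batches are suitable for measuring that difference.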